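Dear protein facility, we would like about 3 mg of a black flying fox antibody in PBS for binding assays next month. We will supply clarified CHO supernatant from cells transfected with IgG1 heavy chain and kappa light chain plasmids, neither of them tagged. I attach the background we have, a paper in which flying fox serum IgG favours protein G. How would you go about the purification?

Thank you for the paper. Before borrowing a method, we ask whether it was worked out on a mixed starting material. If so, it suits the mixture as a whole, and may say little about any component made alone. Serum IgG can comprise several subclasses, whereas your plasmids encode one. Following the paper would needlessly exclude protein A and commit you to a more acidic elution, typically pH 2.7.

We choose by the construct's subclass, and recombinant black flying fox IgG1 is known to purify on protein A as well as G. The mixture in serum is a possible reason for the discrepancy, but not a demonstrated one.

We will load protein A below capacity and wash with 25 mM Tris, 25 mM NaCl, pH 7.4. Elution will be in 100 mM sodium acetate, 150 mM NaCl, pH 3.0, followed by prompt neutralisation and exchange into PBS. We will save the flow-through and compare its heavy chain with the load and eluate, turning to protein G only if much intact antibody is left behind.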